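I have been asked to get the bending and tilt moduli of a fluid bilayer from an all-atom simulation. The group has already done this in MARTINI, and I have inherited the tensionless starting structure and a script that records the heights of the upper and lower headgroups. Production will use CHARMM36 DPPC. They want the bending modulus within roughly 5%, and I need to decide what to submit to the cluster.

The usual move is to reuse the coarse-grained box, but that assumes the leaflets move together down to the same wavelength in both models. They do not. The decoupling wavevector qd falls from about 1.1 nm⁻¹ in MARTINI DPPC to 0.82 nm⁻¹ in CHARMM36. Since the lipid count goes as 1/qd², I need nearly twice as many lipids, however long I run.

First, I will set a provisional window of q < 0.9qd, or 0.74 nm⁻¹.

Second, I will size the patch. For N total lipids of area a = 0.63 nm², the side is L = √(Na/2), and the available wavevectors are (2π/L)√(i² + j²), with integer i and j. Three unknowns require at least four distinct nonzero magnitudes in the window. I would get two from 800 lipids and four from 1,800. The floor is about 1,500, but for this precision I will build 1,800.

Third, I will budget for slow long-wavelength modes. Even two-thirds of a microsecond is likely to leave me above 5%, so I will request more and keep room to extend.

Fourth, I will Fourier transform the two phosphorus surfaces, form C(q) = Re⟨h₊(q)h₋(q)*⟩, and fit

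L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

The bending modulus κ, tilt modulus κθ and qd must all float. My starting size rests on limited evidence, so I will redraw the window from my own qd and enlarge the patch if fewer than four magnitudes remain.

Finally, I will estimate errors from the scatter among equal-magnitude wavevectors and from shifting the fit limit, expecting κθ and qd to trade off. At 323 K, I should land near 26 kT and 60 mN/m. Matching MARTINI would not show convergence, since its κ runs 10–15% higher and its κθ is about double.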